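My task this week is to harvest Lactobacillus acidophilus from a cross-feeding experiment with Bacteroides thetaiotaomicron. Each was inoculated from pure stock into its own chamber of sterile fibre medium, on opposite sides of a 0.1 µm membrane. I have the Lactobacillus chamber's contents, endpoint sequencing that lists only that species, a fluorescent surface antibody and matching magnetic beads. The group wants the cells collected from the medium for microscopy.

With two species in the experiment, my first thought is whether one could drag the other onto the column. That happens when cells mingle and adhere: the antibody picks the right organism, and its attached neighbour stays through the washes. For such a sample I would use trypsin after the beads had bound and before loading.

But that requires physical contact. These organisms grew on opposite sides of a membrane that passes metabolites and holds back cells, and the sequencing agrees that my chamber contains only the target. There is no Bacteroides here to detach. A protease would add handling and might trim the surfaces we want to look at.

So I'll do the normal separation. I'll strain off large fibres, incubate with antibody for 15 minutes on the bench, wash, and allow 15 minutes with beads at 4 °C. After another wash, the suspension goes onto the conditioned column in its magnet. Three rinses and an elution away from the magnet should give me the cells, and I'll check the flow-through for losses before making slides.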